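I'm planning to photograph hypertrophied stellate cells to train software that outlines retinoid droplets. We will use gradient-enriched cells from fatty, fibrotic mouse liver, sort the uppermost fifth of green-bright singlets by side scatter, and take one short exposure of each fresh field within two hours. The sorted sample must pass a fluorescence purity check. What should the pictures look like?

Bleaching would be most people's concern, but a single short exposure per fresh field gives it little opportunity. I would look instead at the assumption that the strongest signal marks the best example. A measurement that sums over a whole object says little about its internal arrangement, so degraded objects can rank first and still count as pure.

Here both scatter and green intensity are whole-cell measurements. Expect most of your uppermost fifth to look opaque in phase contrast and to glow throughout, with no droplets to outline. They are probably damaged cells, and your software could learn their appearance as typical of hypertrophy.

For better pictures, exclude the highest side scatter and sort the medium band. Switch the scatter axis to linear so that the bands separate, and take it from the 561 nm laser where possible. Collect a little of each band, classify 100–200 cells from each under the microscope, and place the cutoff where opaque cells become the majority. Even then, expect discrete droplets in only about half. Photograph two to three times as many cells as you need, and train on those with fluorescence confined to droplets.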